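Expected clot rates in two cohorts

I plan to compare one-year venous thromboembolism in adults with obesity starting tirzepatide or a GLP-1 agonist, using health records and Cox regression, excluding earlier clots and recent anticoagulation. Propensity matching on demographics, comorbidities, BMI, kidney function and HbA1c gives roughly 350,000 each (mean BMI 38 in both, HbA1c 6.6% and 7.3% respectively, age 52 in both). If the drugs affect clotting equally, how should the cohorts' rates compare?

Equal drug effects should produce equal rates provided that the cohorts start with similar clot risk. Age and BMI, two major determinants, are balanced, comorbidities are matched, and earlier clots and recent anticoagulation are excluded.

The visible exception is HbA1c, which is 0.7 percentage points lower with tirzepatide. This is a real imbalance, and it could favour that cohort if poorer glucose control promotes thrombosis. However, glycaemia is a weak and inconsistent predictor of venous clots once obesity and other illness are accounted for, in contrast to its role in arterial disease. Producing a hazard ratio of 0.8 would require risk to rise by nearly 40% per HbA1c point, which is implausible. A rough allowance of 0–10% per point gives a ratio between 0.94 and 1.00.

Calendar time could also differ, because tirzepatide became available only in 2022. Its users may have shorter follow-up, while earlier GLP-1 users may have had more exposure to severe COVID-19. Cox regression accommodates unequal follow-up if patients are censored when observation ends. A pandemic effect would need to account for a sizeable share of the comparator's clots to matter greatly, whereas only a small fraction of these patients would have been hospitalised with it during their study year. Restricting both cohorts to the same starting years would readily check this.

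The cohorts should therefore have approximately equal one-year rates, with a hazard ratio near 1 and perhaps a few percent in tirzepatide's favour. At an illustrative annual risk of 0.3–0.5%, each would have roughly 1,000–1,750 events, giving a 95% interval of about 7–9% either side of the estimate. The likely HbA1c bias is smaller than that and can be reduced by including HbA1c in the Cox model. It would not explain a substantial difference between the drugs.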